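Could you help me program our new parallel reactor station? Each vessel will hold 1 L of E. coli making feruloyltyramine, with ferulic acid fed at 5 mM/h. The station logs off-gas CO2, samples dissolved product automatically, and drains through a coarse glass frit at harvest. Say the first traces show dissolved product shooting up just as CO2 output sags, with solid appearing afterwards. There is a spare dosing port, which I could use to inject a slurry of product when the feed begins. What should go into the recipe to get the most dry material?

Most people would try the slurry first, reasoning that earlier precipitation will spare the cells. Seeds at about 5% of final product do remove the spike, but respiration drops anyway. Expect no extra titer and a frit that blocks more readily, so leave the port out of your standard recipe.

Hold ferulic acid at 5 mM/h with a 10% molar excess of tyramine, and program the pumps to continue through the dip, which should pass within about five hours. Do not go to 10 mM/h, as that suppresses respiration lastingly and costs most of the titer. Follow total product by HPLC of whole broth diluted in 0.1 M CAPS at pH 11. When it plateaus and respiration fades, drain promptly.

The evidence against seeds is slim, and parallel vessels make it easy to check. Harvest a seeded and an unseeded vessel together and immediately time equal volumes through identical frits. If both block, try an earlier harvest or another separation. Enable the port only if both drain well and seeding raises the titer.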